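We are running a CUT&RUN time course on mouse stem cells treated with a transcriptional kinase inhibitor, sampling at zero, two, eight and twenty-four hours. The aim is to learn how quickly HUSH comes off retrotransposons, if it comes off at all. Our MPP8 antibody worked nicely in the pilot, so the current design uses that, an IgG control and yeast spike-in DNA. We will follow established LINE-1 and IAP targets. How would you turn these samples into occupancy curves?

A curve drawn straight from MPP8 could show HUSH accumulating on IAP elements while it is actually departing. MPP8 also binds independently of HUSH, especially at TRIM28-bound LTRs, and CUT&RUN detects the protein whichever complex holds it. Your IgG and spike-in controls cannot separate those pools.

Add the HUSH-defining subunit TASOR at every time point, ideally through an endogenous tag, and map TRIM28. At time zero, distinguish peaks with both subunits from peaks with MPP8 alone. Partition the targets by TRIM28 occupancy, then by repeat family and H3K9me3, keeping LINE-1 and LTR curves apart.

For each subunit and group, plot log2(normalized signal at time t/normalized signal at time zero). Take HUSH kinetics from TASOR. A descending TASOR curve beside an ascending MPP8 curve means complex loss with extra independent binding, particularly if TRIM28-bound MPP8-only peaks rise too.

Your inhibitor may not cause this split, and the paired curves will tell you. Also check subunit abundance, association and LINE-1 ORF1 protein. MPP8 is a fair stand-in where TRIM28 is absent and both curves agree.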